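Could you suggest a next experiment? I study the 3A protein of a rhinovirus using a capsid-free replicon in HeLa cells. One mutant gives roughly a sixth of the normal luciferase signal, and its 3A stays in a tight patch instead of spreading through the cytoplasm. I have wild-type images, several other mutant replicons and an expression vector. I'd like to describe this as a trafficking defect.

Any sluggish replicon might leave 3A in that patch. Find two mutants affecting separate functions that match yours in input-normalized luciferase and viral protein at fixation. Image all three alongside wild type, scoring distances from puncta to the nucleus per cell. Your claim gains support if both controls spread normally, and remains unproven if they form patches.

Use the vector as a supplement, confirming either result in replicating cells, because expression systems can change localization. This advice rests on hepatitis C work where labs disagree, so check it through independent repeats.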